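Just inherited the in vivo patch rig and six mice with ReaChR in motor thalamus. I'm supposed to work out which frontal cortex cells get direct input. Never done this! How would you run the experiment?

I'd make whole-cell recordings under anaesthesia, flash the thalamic axons in frontal cortex, and test whether short-latency responses survive TTX. Learn on uninjected mice first, while allowing three to four weeks for expression.

Use 5 to 7 MΩ pipettes with potassium gluconate internal and 0.2% biocytin, a small craniotomy and a nearby field electrode. Deliver 2 ms pulses at 590 to 630 nm, around 20 mW in a 400 µm spot, since weaker light can delay direct responses. Collect 20 to 30 trials, ten seconds apart, and measure responses during down states.

Reliable EPSPs beginning within roughly 5 ms, with submillisecond jitter, suggest direct input. Check that cutoff on each animal's last cell by applying 1 mM TTX to the surface and waiting until current injection no longer evokes spikes. Indirect EPSPs vanish while direct ones persist, presumably because strong light depolarises terminals enough to release transmitter. Weak connections may be missed. If even the fastest responses vanish, check light and expression before adding 4-AP. Treat the cutoff as provisional until you've tested about 15 cells.

Perfuse afterwards to identify cells, check the injection and exclude opsin-expressing cortical somata. Filling only two or three well-spaced cells per mouse keeps them matchable to recordings.

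If you can borrow a slice rig, consider giving it three of the mice, since comparing layers and cell types is much faster there. Slices do normally need 4-AP (100 µM, with 1 µM TTX). Either way, find a light-evoked field response before patching, so poor expression doesn't masquerade as absent input.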